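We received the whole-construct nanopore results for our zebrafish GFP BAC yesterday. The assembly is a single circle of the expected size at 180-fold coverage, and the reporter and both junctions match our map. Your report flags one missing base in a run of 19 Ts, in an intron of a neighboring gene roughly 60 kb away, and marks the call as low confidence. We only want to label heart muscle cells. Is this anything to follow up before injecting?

No, go ahead and inject. Nanopore sequencing often miscounts long runs of one base, even at 180-fold coverage, so this is most likely a sequencing artifact. Even if real, one fewer T in a neighboring gene's intron 60 kb away is very unlikely to affect heart muscle labeling. Note it on your map, but don't resequence it.

Use clean, freshly prepared DNA from the clone you sequenced, and avoid vortexing it. About 1 nl at 25 to 50 ng/µl into one-cell embryos is a reasonable start, with transposase mRNA if the BAC has Tol2 ends. Look for cardiac GFP at around two days, and expect patchy labeling, since injected embryos are mosaic.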